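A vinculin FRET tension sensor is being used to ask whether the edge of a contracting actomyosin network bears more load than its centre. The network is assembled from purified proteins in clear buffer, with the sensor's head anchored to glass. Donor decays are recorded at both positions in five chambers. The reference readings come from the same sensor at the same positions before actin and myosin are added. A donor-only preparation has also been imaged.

The reference here is the intact sensor, measured in a purified system before anything is present to pull it. Baselines become doubtful when a truncated protein stands in for an unloaded one inside cells. Such controls usually read shorter than their sensors but occasionally read longer, possibly through altered conformation or unintended attachments. Nothing has been truncated here, so ordinary subtraction is appropriate, as the rates show.

1. An excited donor alone decays at rate k, giving τD = 1/k. A nearby acceptor adds a transfer rate kT, giving τ = 1/(k + kT).

2. Efficiency is the fraction of excitations transferred, so E = kT/(k + kT) = 1 − τ/τD. The donor-only preparation supplies τD and should read longest.

3. Transfer falls with the sixth power of separation. Tension extends the linker, lowering kT and raising τ above its resting value, τ0. The reading taken before assembly measures τ0 directly.

4. The microscope blurs photon arrival times and counts discrete events. Fit B·exp(−t/τ), convolved with the instrument response, by Poisson maximum likelihood, and inspect the residuals as usual. There is no tissue to contribute fast autofluorescence, so no component needs discarding on that account. Use one goodness-of-fit rule to end the window before background dominates.

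5. For each position, calculate Δτ = τ − τ0. Substitution gives the corresponding loss of efficiency, E0 − E = Δτ/τD. A positive value indicates extension under load.

6. Calculate Δτ(edge) − Δτ(centre) within each chamber, and report the mean and confidence interval with the five chambers as replicates.

A reliably positive difference means that sensors at the edge carry more tension on average. Converting it to piconewtons would require a separate calibration, but the relative comparison can go ahead with the references already collected.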